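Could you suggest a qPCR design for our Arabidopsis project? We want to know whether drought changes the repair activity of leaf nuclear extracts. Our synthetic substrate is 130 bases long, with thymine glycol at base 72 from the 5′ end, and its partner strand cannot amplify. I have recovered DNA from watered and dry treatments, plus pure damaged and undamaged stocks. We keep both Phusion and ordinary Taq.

Choose ordinary Taq, and make your test primer end opposite base 71, with an A opposite 72. A primer that stops well short allows enough read-through to mimic low-level repair. Reaching one nucleotide past the lesion makes unrepaired DNA harder to amplify, putting it some five or six cycles behind intact DNA. Avoid Phusion, because proofreading enzymes shrink that separation to around one cycle. Support for this exact endpoint is narrow, so try primers ending opposite 73, 72, 71 and 70 on your pure stocks. Keep whichever separates them most while amplifying the undamaged stock efficiently.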